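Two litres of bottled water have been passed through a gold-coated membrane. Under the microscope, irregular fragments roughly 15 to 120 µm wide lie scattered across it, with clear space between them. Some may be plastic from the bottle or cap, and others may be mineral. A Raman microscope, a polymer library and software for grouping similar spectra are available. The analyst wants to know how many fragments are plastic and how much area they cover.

Begin with how a spectrum arises. Near a fragment's middle, the laser usually samples plenty of polymer. Towards the edge it samples less, and the signal falls. In a fast map, weak spectra are barely distinguishable from background, so clustering leaves them unassigned.

Model a fragment as a disc of radius r that loses a rim of width w. The fraction of area retained is (1 − w/r)² when r exceeds w, and zero otherwise. Large fragments shrink and small ones vanish, so these errors accumulate. Patchy losses can also split a fragment, making number less predictable than area. As a rough guide, a fast map may read twofold low in number and threefold low in area, although these are not correction factors.

An optical outline does not depend on Raman signal, and a uniform fragment needs only one good spectrum for identification. The procedure follows from those facts.

1. To obtain sharp outlines, clamp the membrane flat and image it in darkfield, giving the smallest target over about 50 pixels.
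2. To allow for uneven brightness, blur slightly and threshold at the Gaussian-weighted local mean minus a constant. Begin with windows of 49 and 9 pixels for separate large and small passes.
3. To validate the outlines, tune the windows, constants and size boundary on several hand-marked images. Minimise |automatic − manual|/manual, averaged over count, area and summed Feret diameters. Examine false detections and misses separately.
4. To establish identity, match a 20 s spectrum from each centre to the library, keeping well inside the material on curved or hollow shapes. Test extra positions on some fragments. Mixed or barely visible ones may need careful mapping.
5. Total the confirmed fragments and their optical areas, multiplying by N/n if only a random n of N were identified.

The loss depends on the setup, and laboratories do not all agree about it. Check yours by mapping one field and dividing its mapped area by its confirmed optical area.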